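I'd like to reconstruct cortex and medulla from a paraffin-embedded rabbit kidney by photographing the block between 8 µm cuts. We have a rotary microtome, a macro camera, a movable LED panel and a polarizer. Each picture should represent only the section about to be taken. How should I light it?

You need a surface picture of something translucent, which makes its reflection attractive. But a pure reflection chiefly shows finish, and probably masks the specimen's own light. In paraffin brain blocks, face-on views include buried tissue, while exact Brewster illumination gives knife marks and poor contrast. Your wax is the same, so I suspect that the corticomedullary border would fade too, though kidney needs its own trial.

Start with camera and panel on opposite sides, about 57° from normal, with the polarizer passing s-polarized light. On a face containing both regions, take a picture, then raise only the panel by a few degrees, aiming it down, and try several positions. In brain this restores contrast, can reverse tissue brightness, and reveals buried tissue if overdone. Look for a clear border with negligible show-through, and check its position and which region is which against a stained section before committing the kidney.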